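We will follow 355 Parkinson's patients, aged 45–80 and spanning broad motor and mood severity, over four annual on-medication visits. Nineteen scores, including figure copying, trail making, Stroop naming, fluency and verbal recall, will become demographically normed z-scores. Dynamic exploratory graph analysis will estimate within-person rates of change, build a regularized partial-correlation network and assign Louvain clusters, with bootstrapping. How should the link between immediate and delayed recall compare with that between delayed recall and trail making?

Dynamic exploratory graph analysis links tests whose rates of change vary together, and each edge represents the association left after accounting for the other scores. Regularization shrinks weak edges, often to zero. Immediate and delayed recall depend on the same learning and usually the same material, so their changes should track closely. Trail making depends mainly on visual search, speed and switching.

We considered whether motor impairment, mood or demographics could dictate these links instead. Stable effects of sex, education and baseline severity largely drop out of within-person change, and norming further reduces age effects. Motor state and depression can change between visits, although consistent on-medication testing limits motor swings. Remaining motor change would mainly connect timed or drawn tasks, with little effect on spoken recall. Mood changes would affect many tests, so much of their contribution would be absorbed by conditioning on the other seventeen scores. To reverse our comparison, these influences would have to tie delayed recall specifically to trail making more tightly than to its own learning trials, which is implausible.

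We therefore expect a strong positive edge between immediate and delayed recall, with both assigned to the same memory cluster in most bootstrap samples. The edge between delayed recall and trail making should be weak or absent, with trail making joining other speed or executive measures. We will read this as verbal memory scores changing together, largely separately from speed and switching.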